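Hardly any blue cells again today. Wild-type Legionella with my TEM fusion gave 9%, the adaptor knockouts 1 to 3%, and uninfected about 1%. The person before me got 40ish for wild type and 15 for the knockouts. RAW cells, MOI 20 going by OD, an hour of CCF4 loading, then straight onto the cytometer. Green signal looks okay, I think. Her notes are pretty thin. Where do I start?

Start with the state of the bacteria. Wild type and knockouts have both fallen severalfold while your background is low, which suggests a shared problem, and the likeliest is poorly infectious cultures.

1. Check growth phase. Streak from the freezer, inoculate several dilutions in AYE from a two-day patch, and troubleshoot with a wild-type culture that has just plateaued and is visibly motile, often around OD600 3.5 to 4. Plate the inoculum, because OD counts dead bacteria too.

2. Check fusion expression. Keep plasmid selection on and, if the construct is IPTG inducible, use 0.5 to 1 mM during growth and infection. An anti-TEM blot will show whether you have full-length protein.

3. Improve contact. If you aren't already doing so, spin the bacteria onto the cells at about 200 g for five to ten minutes, then allow one to two hours at 37°C before loading. Use low-passage, subconfluent RAW cells and count a spare well, since overnight growth lowers your real MOI.

4. Give the dye longer. Load for 90 to 120 minutes at room temperature in the dark with a fresh aliquot. Include 2.5 mM probenecid in both the loading solution and the cytometer buffer, because macrophages pump the dye out.

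5. Check the readout. Both colors need 405 nm excitation, with emission near 450 and 525 nm. Gate on live, single, loaded cells and plot blue against green so that you count partially converted cells too.

For the next run, use wild type at MOI 20, 50 and 100, with and without the spin, alongside uninfected and dotA controls. Include your predecessor's frozen strain or a strong fusion such as TEM-RalF. If that works and yours doesn't, suspect your strain or construct and retransform. Look at a well under a microscope with suitable filters before harvesting, since plenty of blue there points to handling or gating. Her old cytometer files may also preserve the settings missing from her notes.

When you bring the knockouts back, harvest all strains in late exponential phase and spin them on, provided your fusion is inducible (about 2.5 hours of IPTG). Dot/Icm already works then, whereas ΔicmS cells entering stationary phase degrade the coupling protein DotL, which exaggerates adaptor dependence.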